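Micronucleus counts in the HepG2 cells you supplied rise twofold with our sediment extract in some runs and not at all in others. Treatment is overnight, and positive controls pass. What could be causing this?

Most likely, overnight exposure is only just enough to reveal the effect. Sediment genotoxicants such as PAHs need CYP1A induction and activation, followed by cell division, and HepG2 cells cycle slowly. Direct-acting positive controls can pass regardless.

I would check these in order:

1. Too few cells may have divided. Standardise on 24 hours of treatment, then 24 to 48 hours of recovery, confirming 1.5 to 2 doublings in controls.
2. Metabolic capacity may vary with passage and confluence. Use a narrow passage range, one serum lot and a fixed seeding density, and include benzo[a]pyrene at about 3 to 10 µM.
3. The delivered dose may vary through precipitation or adsorption. Use fully redissolved, single-use aliquots stored in glass, with constant DMSO at 0.5% or less.
4. Counting noise can hide or create a twofold change. Score 4,000 cells per concentration blind, and check whether your positive runs simply had lower vehicle counts.

To separate these, run an extract dilution series alongside benzo[a]pyrene on both schedules in three independent experiments, keeping cytotoxicity below about 55%. Consistency with the longer schedule points to timing, both responses varying together to metabolism, and the extract alone varying to dosing. Include low doses, since concentrated mixtures can inhibit their own activation.

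If results remain erratic, thaw an early-passage vial and add a short treatment with S9.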